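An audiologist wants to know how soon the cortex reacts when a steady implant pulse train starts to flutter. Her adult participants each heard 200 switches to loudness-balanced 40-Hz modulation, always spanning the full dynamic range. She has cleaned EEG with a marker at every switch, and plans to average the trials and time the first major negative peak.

Write each trial as x(t) = s(t) + n(t), a time-locked change response plus independent noise. Averaging N trials preserves s and divides the noise by √N, about 14 here. This works provided s exists. At partial depths, implant users often lack it despite encoding the modulation, and threshold searches then need the steady-state response. Here every switch is at full depth, where s is usually present, and its timing is the question. She should therefore average as planned, subtract the pre-switch baseline, and measure N1 latency wherever the peak clearly exceeds the noise.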